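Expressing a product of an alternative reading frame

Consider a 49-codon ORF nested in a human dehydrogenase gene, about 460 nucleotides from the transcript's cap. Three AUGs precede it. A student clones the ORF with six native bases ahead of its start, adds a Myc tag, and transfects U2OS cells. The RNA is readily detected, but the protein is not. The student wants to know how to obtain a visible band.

Vary the leader first. A Kozak context alone may not stop scanning ribosomes, and the discarded region may stimulate expression more than its three AUGs suppress it. Compare the minimal plasmid with one carrying all 460 upstream nucleotides and one carrying them with those AUGs mutated. Judge protein relative to mRNA in U2OS cells. Try the mutated leader for yield, and keep the intact one for studying regulation. Retest whenever delivery changes, because a gain with DNA can diminish with mRNA and become a disadvantage in cell-free reactions. How often genes behave this way remains unknown.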